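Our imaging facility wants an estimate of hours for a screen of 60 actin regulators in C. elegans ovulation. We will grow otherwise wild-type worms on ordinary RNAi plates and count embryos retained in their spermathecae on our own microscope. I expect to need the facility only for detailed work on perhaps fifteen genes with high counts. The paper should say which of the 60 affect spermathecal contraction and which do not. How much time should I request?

Most of your request should cover the genes with normal counts, since you need movies to say that they have no effect. Knocking down gpb-2 leaves occupancy normal in crawling worms, yet about half the transits fail in immobilized ones, whose controls complete transit. My own suspicion is that body wall contractions help a moving worm empty a weak spermatheca. Your list might contain several such genes or none, so begin with a pilot.

1. Set up empty vector, gpb-2 RNAi and four candidates with normal occupancy. Divide age-matched worms from the same plates between counting and five to ten movies per condition.

2. For each movie, immobilize young adults on a 5% agarose pad with 0.05 µm polystyrene beads. Capture one of the first three ovulations at one frame per second, ending at exit or after 30 minutes. At half an hour per movie, six conditions need 15 to 30 hours.

3. Compare each fraction of failed transits with that of controls mounted identically. If a knockdown counts normally but fails on film while controls succeed, I would start by requiring two normal assays before dropping any gene, and see how well that serves.

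4. Count the full set beside empty vector, at about 20% occupied, and plc-1 RNAi, at about 100%. Advance genes with raised occupancy.

5. Budget the rest as genes × movies per gene × 0.5 hours. For 45 genes at five to ten movies each, that is about 113 to 225 hours. Successful transits end sooner, but mounting, waiting for ovulation and each session's controls add time.

6. Publish both measurements. Call genes detected only on film defective under immobilization, and list normal counts you cannot afford to film as unresolved.

For the paper you describe, request 255 hours for the pilot and the normal-looking genes, plus time for session controls and your planned work on the hits.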